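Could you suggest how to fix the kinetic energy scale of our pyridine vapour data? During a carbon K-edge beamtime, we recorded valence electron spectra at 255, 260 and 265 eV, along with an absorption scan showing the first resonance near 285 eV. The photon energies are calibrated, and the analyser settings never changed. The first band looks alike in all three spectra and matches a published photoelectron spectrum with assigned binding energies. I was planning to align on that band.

Go ahead with the first band. It becomes a doubtful reference when the photon excites a core resonance, because the nuclei move in the core-excited state and vibrational intensity is redistributed. The origin can then be lost among other peaks, and you would calibrate on whichever band best kept its shape. Your spectra were taken at least 20 eV below the first resonance, so they show ordinary direct photoionisation and the published assignments apply.

1. Broaden the published spectrum to your resolution.
2. Pick a clear feature of the first band and note its binding energy, BE_ref. Use the adiabatic value if you resolve the origin. If you use the band maximum, take the binding energy of that maximum.
3. Measure the position of the same feature, KE_ref, in each of your spectra.
4. Calculate Δ = (hν − BE_ref) − KE_ref and add it to that spectrum's kinetic energy axis.

The three corrections should agree closely. Quote an uncertainty that covers the photon energy, the published value and your peak positions.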